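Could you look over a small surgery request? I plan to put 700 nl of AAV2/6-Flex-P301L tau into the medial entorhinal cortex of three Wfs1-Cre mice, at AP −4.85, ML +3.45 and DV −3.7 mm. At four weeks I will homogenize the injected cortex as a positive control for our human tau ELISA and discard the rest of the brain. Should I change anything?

Rejecting your coordinates would be a hasty mistake. Depth matters when an experiment needs tau in CA1 with the dentate gyrus spared. Even in Wfs1-Cre mice, DV −3.7 sends tau to the dentate, so such work calls for −3.3. Your sample, however, is the injection site itself, and it only has to contain human tau. The hippocampal destination cannot alter its value as a positive control. Keep your coordinates, collect the cortex as planned, and dilute the lysate into the range of the standard curve.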